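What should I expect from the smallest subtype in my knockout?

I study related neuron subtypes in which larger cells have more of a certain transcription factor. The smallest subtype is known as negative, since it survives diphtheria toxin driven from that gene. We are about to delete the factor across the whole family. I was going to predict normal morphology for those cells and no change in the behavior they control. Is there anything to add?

Measure their expression first. Cells can make too little toxin to die yet enough factor to depend on it. Run fluorescent in situ hybridization on identified control cells, subtract background, and compare with knockout tissue. If transcript is there, predict that your smallest cells get smaller still, along with the other subtypes, and that their behavior weakens. Score its strength and precision, since it may well persist. If sensitive assays find nothing, your prediction stands. Evidence for this pattern comes from one factor, so check the magnitude in a pilot.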